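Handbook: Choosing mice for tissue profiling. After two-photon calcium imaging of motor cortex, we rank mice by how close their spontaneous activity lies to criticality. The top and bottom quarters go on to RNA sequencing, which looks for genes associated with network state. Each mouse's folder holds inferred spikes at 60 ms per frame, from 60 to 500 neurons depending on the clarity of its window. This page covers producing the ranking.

1. Refit the branching parameter m on many random neuron subsets of several sizes, using r_k = b·m^k, where r_k is the lag-k regression slope of summed spikes. Fixed cells and slow frames bias m downward, severely below roughly 100 neurons, so keeping every cell could rank window clarity.
2. Choose one count where m levels off, provisionally 125 or more. Your curves decide, because that threshold comes from one model.
3. Rank mice by mean m at that count, listing smaller recordings as excluded.
4. Confirm the ranking at other counts, since matching itself is untested.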